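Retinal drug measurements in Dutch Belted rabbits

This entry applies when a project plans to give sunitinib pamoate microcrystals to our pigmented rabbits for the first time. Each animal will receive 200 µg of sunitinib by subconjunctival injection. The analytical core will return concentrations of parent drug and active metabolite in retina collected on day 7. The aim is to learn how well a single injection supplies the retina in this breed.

The customary injection is several hundred microliters, intended to cover a broad area of sclera. With these crystals, that can waste most of the achievable tissue level. In albino rabbits, 500 µL gives about fivefold less in the retina at one week than the same dose in 5 µL. The effect is not established in pigmented eyes, so check for it as follows.

1. Select particles with 50% drug loading. The dose then fits in 5 µL at 80 mg/mL solids, whereas 7% particles would need about seven times the space.

2. Assign several rabbits to 5 µL and several to the customary volume. Keep drug and excipient masses identical so that the comparison isolates volume.

3. Suspend the crystals in saline with 0.04% polysorbate 80 and 0.5% methylcellulose, and make the larger dose by adding plain saline. Do this just before injection, because polysorbate can dissolve crystals or leave their sizes uneven within a day.

4. Assay test doses expelled through a 27-gauge needle, since unequal delivery would distort the comparison. If the concentrate clogs or varies, dilute it only until it runs reliably.

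5. Inject at the same posterior site in both groups. This placement works for retina, although it has not been shown to be superior.

6. Swab any leakage and assay the swabs. Substantial drug demonstrates escape from the site, so reduce the volume or improve sealing. A clean swab makes immediate leakage less likely. It does not confirm the untested idea that blood vessels and lymphatics clear a wide depot faster.

7. Compare retinal drug plus metabolite on day 7, the time at which the advantage is known in albino animals. Efficacy and tolerability need their own measurements.

8. Set the project's volume. Keep the convenient one if levels match with little scatter, and otherwise adopt the one that gives clearly higher levels.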